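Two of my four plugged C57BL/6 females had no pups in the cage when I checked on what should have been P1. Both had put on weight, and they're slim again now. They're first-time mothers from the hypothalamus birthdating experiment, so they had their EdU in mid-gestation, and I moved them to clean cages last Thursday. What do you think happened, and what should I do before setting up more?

Most likely they delivered and ate the pups before you checked. That's common in first-time C57BL/6 mothers, and two losses out of four doesn't by itself implicate the EdU. I'd consider these causes, in order:

- Inexperience or disturbance is the best bet, especially if Thursday's move fell within two or three days of birth. Next time, move females by E14 or E15 with some old bedding and plenty of nesting material, then leave the cage unchanged until about P5.
- The pups may have been weak or stillborn because of the EdU. A single pulse is usually tolerated, but repeated doses are much more suspect. If you gave several, cut back to one of about 25 mg/kg.
- They may have lost the pregnancies earlier, or never been pregnant, although obvious weight gain followed by sudden slimming argues against both.

Today, search the bedding for remains or blood, and check the other two females' litters for size and milk spots. Well-fed pups after the same dosing are reassuring. If you're culling the two empty females, look at the uterus, since implantation scars confirm pregnancy. Otherwise, keep them for breeding, as second litters usually do better, but allow a couple of weeks before remating.

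For the next round, use proven mothers if you can, and set up about twice as many as you need litters. Weigh them at plug and before injecting, because a gain of about 2 g or more by E10 is a good sign of pregnancy. From E18.5, look through the cage wall morning and evening so you catch the birth, and include a couple of saline-injected females if numbers allow.

It's also worth mating a CD-1 a day or two ahead as a foster mother. If pups are born vigorous but neglected, she can rescue them. If only the EdU litters keep failing, even with fostering, lower the dose or switch to BrdU at 50 mg/kg.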